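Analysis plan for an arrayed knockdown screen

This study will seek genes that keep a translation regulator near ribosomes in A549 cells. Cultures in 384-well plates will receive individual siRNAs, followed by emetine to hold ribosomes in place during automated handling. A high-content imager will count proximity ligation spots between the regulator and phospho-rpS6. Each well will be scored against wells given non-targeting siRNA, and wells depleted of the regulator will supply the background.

The pretreatment will be validated before any genes are scored. Emetine and strong cycloheximide (200 µg/ml, one hour) reduce this kind of signal for one RNA-binding protein in HeLa cells. A similar loss here, which remains untested, would shrink the screen's working range. Normalizing to equally treated wells would not restore it.

A pilot plate will therefore compare spots per cell in non-targeting wells given no drug, emetine, or cycloheximide at 100 µg/ml for 15 minutes, with background wells for each. The last condition preserves the HeLa signal and will be our choice if stabilization is required. Dispensing will be timed to keep that exposure constant, and drug-free reference wells will remain on every screening plate.

Decreases will initially be reported as reduced ligation signal. Before calling one release, we will measure the regulator and phospho-rpS6 and test for loss from ribosomal fractions on a sucrose gradient, since changes in target amount or accessibility could also lower counts.

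The screen will use mild cycloheximide only if its pilot signal matches the drug-free signal. Otherwise, plates will be fixed without inhibitor.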